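Apportioning honey's antibacterial activity usually involves removing its peroxide with the enzyme catalase and measuring what is lost. Because catalase can also blunt a second antibacterial compound, methylglyoxal, the loss can overstate what peroxide was doing.

Similarly, a charge-moving enzyme should accelerate when valinomycin discharges the membrane voltage that restrains it. With one nitric oxide reductase, valinomycin also inhibits the enzyme, masking the acceleration. Both measurements merge two actions of a reagent, however often they are repeated.

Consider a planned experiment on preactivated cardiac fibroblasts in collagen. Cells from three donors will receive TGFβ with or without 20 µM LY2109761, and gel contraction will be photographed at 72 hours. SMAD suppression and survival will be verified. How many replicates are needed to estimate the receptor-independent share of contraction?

That share, like honey's non-peroxide activity, is whatever survives the reagent. If the inhibitor also promotes contraction, its actions will offset each other as valinomycin's do, and replication will only sharpen an inflated estimate.

There are grounds for suspicion. In dermal fibroblasts, this drug reduces remodeling near 2 µM but elicits it through MEK–ERK at 20 µM, without added TGFβ, SMAD activity or toxicity. Cardiac cells need their own check.

Spend the first gels on vehicle and 0.25, 0.74, 2.2, 6.7 and 20 µM, with and without TGFβ. Look for a rebound, and for contraction caused by inhibitor alone. Then calculate replicate numbers from the variability at the lowest dose that suppresses both SMAD and contraction without activating ERK.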